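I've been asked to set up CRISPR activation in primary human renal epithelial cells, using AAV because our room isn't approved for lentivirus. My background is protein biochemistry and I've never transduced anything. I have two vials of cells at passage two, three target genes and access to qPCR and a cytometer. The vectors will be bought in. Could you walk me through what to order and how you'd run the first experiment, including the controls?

Use a compact dSaCas9 activator, because standard dSpCas9 activators exceed AAV's roughly 4.7 kb capacity. Plan on the AAV6 capsid, which can transduce most renal epithelial cells in culture where AAV2 and AAV9 tend to reach few. Confirm that in your donor's cells before buying custom vectors.

1. Expand one vial and freeze stocks, aiming to finish experiments by passage five.
2. Order small GFP aliquots of AAV6, with AAV2 and optionally AAV-DJ for comparison. In 24-well plates at 60% confluence, test 10⁴ and 10⁵ genomes per cell. Volume needed is cell number times dose, divided by titre.
3. Apply overnight in 250 µl of low-serum medium, then feed. Measure GFP and viability by cytometry at 72 hours, gating on untreated cells and aiming for over 50% positive.
4. In the winning capsid, order dSaCas9-VP64 with a short promoter and U6 guide cassette, ideally in one vector. Have the supplier confirm it fits.
5. Choose three SaCas9-specific guides per gene, about 50 to 300 bases upstream of the transcription start. Screening the plasmids in HEK293T cells first saves packaging duds.
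6. Transduce triplicate wells, including untreated cells, a non-targeting guide, a validated positive guide and a parallel GFP well.
7. Harvest on days four and seven for qPCR, using two reference genes and comparing against the non-targeting guide.

If the positive control fails, check dSaCas9 expression using DNase-treated RNA and a no-RT control. If activation is weak, pool guides or try a compact VPR activator with guides on a second vector. Each cell then needs both vectors, so GFP coverage can greatly overstate how many respond. Aliquot virus at −80°C and avoid passaging after transduction, since division dilutes AAV.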